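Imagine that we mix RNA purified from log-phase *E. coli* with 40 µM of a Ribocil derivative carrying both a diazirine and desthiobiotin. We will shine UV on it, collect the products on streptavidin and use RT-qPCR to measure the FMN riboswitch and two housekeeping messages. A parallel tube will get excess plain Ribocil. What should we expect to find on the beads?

You will find the riboswitch, and plain Ribocil will reduce its recovery. But expect substantial unrelated RNA as well, which comes down even if the probe has no Ribocil on it. Passing target competition does not make a pulldown selective.

To do better, crosslink an alkyne probe, precipitate, click the desthiobiotin on, and precipitate again before capture. That entire sequence buys you two- to threefold better selectivity here, with some background left. So when you go hunting for targets, tag afterwards and compare against a matched ligand-free probe.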